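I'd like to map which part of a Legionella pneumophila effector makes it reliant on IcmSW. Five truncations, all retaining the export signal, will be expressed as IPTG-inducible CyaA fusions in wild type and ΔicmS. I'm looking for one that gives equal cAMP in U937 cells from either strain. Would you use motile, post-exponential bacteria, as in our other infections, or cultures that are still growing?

Your map assumes that the deletion strain is sound in every respect but one. Because the activities of a molecular machine lean on common parts, disabling one often harms another, and the combined loss gets a single explanation. A yeast replication mutant, Orc4-R267A, is used to block ATP hydrolysis but also binds DNA poorly in stringent assays, making hydrolysis seem more necessary than it is.

For you, the additional casualty is DotL, the coupling protein that effectors need for export. It happens to be degraded when ΔicmS cells enter stationary phase, while equally old wild-type cells preserve it. A truncation that had escaped its need for IcmSW would still give less cAMP from the mutant, and you could overlook the very construct you want.

Use the growing cultures. Dot/Icm is already active in them, and your promoter will supply the fusions. Induce in early exponential phase for roughly 2.5 hours, then collect in late exponential phase, confirming by blot that DotL hasn't dropped. Subtract the background from a secretion-deficient strain and calculate mutant over wild-type cAMP for each construct. Interpret the map once an adaptor-independent control, such as RalF, gives a ratio near one.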